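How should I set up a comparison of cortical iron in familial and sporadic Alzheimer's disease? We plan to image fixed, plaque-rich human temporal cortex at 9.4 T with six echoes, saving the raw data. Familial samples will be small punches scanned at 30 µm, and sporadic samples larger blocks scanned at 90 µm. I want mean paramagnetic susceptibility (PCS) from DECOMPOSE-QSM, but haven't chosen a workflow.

Best answer. Your diagnosis is tied to your sampling interval, in material full of tiny inclusions. Losing sight of inclusions can alter how a model distributes the signal between components, so regional means may move too.

For you, less well resolved plaques could make sporadic disease look more iron-laden. In fixed amyloid-model mouse cortex, PCS rises between 30 and 90 µm while diamagnetic magnitude falls, probably owing to diluted plaques and poorly sampled fields. Human plaques may differ, particularly if iron dominates them, so treat that direction as a suspicion.

Use the punches to settle it. Crop their k-space to 45, 60 and 90 µm, holding the field of view and physical kernel sizes constant, and reconstruct each version from unwrapping through decomposition. Plot both components against voxel size in the same grey matter, where any bias should appear as a trend. Then compare diagnoses using only the 90 µm reconstructions.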